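When a definition requires a property that only most true cases possess, the remainder are consistently counted as negatives. HIV antibodies, for example, are usually credited with neutralising a strain only if they halve its infectivity. Some plateau short of half on many strains, and their real activity appears only when the full curves are examined against controls.

**Worked case**

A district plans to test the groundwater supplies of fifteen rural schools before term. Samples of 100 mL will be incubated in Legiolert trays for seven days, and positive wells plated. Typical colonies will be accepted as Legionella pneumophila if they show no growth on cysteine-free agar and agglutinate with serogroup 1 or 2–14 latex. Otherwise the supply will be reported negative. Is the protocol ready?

"No growth" and "agglutinates" are absolute demands, like the halving of infectivity. A strain that falls short disappears from the count, and its school is wrongly cleared. Merely tolerating weak growth would not suffice, because the latex requirement would remain.

The protocol needs revising. Certain groundwater L. pneumophila grow slowly and sparsely without cysteine, even on subculture, and also fail both latex reagents, for reasons not established. Record typical colonies of this kind as presumptive L. pneumophila. Confirm them by mip qPCR on well fluid, or duplicate MALDI-MS with at least one score above 2.00. Where neither is available, leave the report presumptive.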